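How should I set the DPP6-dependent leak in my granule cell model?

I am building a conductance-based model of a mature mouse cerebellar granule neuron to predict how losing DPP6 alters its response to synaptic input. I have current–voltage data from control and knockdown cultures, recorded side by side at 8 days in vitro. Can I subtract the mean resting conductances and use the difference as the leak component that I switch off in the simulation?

That subtraction will probably make your model underpredict the effect. Day 8 neurons have not stabilised electrically, and DPP6 knockdown changes conductance much more at about two weeks. Recording side by side cannot capture an effect that develops later. Collect new data at days 14–18 from plating, once controls fire repetitively and show no daily trend in resting potential or input resistance. Calculate G = ΔI/ΔV near rest, then subtract knockdown from control. Do not scale up your existing value, because the evidence is only qualitative and supplies no correction factor.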